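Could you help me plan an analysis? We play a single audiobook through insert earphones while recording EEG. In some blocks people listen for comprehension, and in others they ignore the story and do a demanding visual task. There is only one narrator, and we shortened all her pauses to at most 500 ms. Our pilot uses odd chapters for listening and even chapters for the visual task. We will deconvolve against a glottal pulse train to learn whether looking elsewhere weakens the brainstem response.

Zero the EEG during the narrator's long pauses before deconvolving, and present every chapter under both tasks in counterbalanced order.

Half a second of silence is enough to evoke large cortical offset and onset responses, which vary with attention. Deconvolution turns them into a slow displacement spanning zero lag, and this could make an unchanged wave V look weaker in one task. Glottal pulse regressors are more susceptible than auditory nerve model regressors, so I would switch, although the shift affects both. Repeating chapters matters because one voice can evoke quite different response sizes with different material.

Filter the continuous EEG causally at 30–2000 Hz, epoch it, and correct clock drift. Do not count on that filter to remove the shift. Find silences exceeding 490 ms and set the corresponding EEG samples to zero without cutting them out. Apply the same mask in both tasks, note the fraction zeroed, and deconvolve.

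Evidence on the shift's size and sign is thin, so inspect your own negative lags with and without masking. Measure wave V once the task baselines match.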